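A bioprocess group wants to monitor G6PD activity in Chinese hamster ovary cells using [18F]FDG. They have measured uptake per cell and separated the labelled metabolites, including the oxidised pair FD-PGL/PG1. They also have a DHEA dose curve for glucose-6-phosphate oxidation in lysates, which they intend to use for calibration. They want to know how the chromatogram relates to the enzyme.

Start from the tracer's path. FDG enters the cell and becomes FDG-6-phosphate, at level S. In a simple model, its oxidised product P follows

dP/dt = (g + h)S − rP,

where g and h describe oxidation by G6PD and hexose-6-phosphate dehydrogenase (H6PD), and r describes removal.

The existing dose curve measures none of these terms, since g belongs to the fluorinated substrate. A drug could also raise S or lower r. Thus DHEA and G6PDi-1 can increase P and uptake, and the proposed calibration could run backwards. Each unknown calls for a measurement.

To probe oxidation, assay lysates with FDG-6-phosphate and glucose-6-phosphate in separate wells, with and without inhibitor. Start with 30 mM substrate plus 0.6 mM NADP+, and record absorbance at 340 nm.

To find the net drug effect, treat cells with each of the two inhibitors, at tracer addition or an hour earlier. Allow one hour of labelling at 1 g/L glucose.

To distinguish g from h, reduce each protein by its own knockdown and label intact cells, timing this by immunoblots of both (roughly 72 hours). This is the decisive step, because two drugs can agree and still mislead. Provisionally expect P to fall substantially with G6PD depletion and very little with H6PD depletion.

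To obtain P, extract with cold 3:1 methanol and buffered saline, then elute a strong anion-exchange radio-HPLC column with a phosphate gradient. Locate peaks using enzyme-made standards, and combine the lactone with its hydrolysis product, the acid. Counting only peaks at least fivefold background,

P ≈ uptake per cell × combined area ÷ sum of areas.

Accept an enzyme as a source only if its knockdown decreases P. Higher P proves neither ineffective inhibition nor greater glucose flux, and a matching FDG-1-phosphate increase suggests more general changes. The evidence is slight and mixed across laboratories, so establish each direction in hamster cells before calibrating.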